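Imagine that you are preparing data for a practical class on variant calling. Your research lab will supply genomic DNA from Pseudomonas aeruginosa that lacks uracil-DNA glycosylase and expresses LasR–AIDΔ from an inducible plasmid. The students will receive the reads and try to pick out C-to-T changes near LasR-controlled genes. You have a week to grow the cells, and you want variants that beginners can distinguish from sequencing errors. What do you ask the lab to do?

Many of you will want to use the whole week. An edited cell has edited daughters, you reason, and the enzyme keeps adding more. But think about what your students will see on screen. They will see the proportion of reads carrying a change, and in this particular system that proportion peaks at target promoters after about 24 hours. Keep inducing and passaging, and it goes down. You would have worked longer to give the class a harder exercise.

Please don't memorize 24 hours as a law for every fusion. If next year's class used a different regulator or enzyme, it would be your starting guess, and you would test it by Sanger sequencing a few known, visibly edited targets in triplicate cultures every 12 hours for two days.

This year, you have the very system in which the timing is known. So ask the lab for two 12-hour rounds of induced growth, with a fivefold dilution between them, and have them extract the class's DNA from the cells collected at hour 24.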